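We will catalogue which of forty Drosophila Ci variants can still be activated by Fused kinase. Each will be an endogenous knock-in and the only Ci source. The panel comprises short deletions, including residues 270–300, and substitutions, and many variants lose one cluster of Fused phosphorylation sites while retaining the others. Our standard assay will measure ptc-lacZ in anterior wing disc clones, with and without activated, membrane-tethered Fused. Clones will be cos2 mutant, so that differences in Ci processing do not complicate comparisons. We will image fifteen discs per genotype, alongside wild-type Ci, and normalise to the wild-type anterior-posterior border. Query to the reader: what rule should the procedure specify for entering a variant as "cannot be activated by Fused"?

Each variant starts as protein made from its own locus, so overexpression and competition from wild-type Ci are not concerns. Removing Cos2 then spares it from processing, as intended. An unstable or transcriptionally dead variant would still give little reporter, but that would appear as lost basal activity and should not be called a specific failure to respond.

Next, Ci must encounter Fused, and here the background matters. Cos2 binds both proteins and helps bring kinase and substrate together. Your activated Fused is held at the membrane and must find Ci without that scaffold. Wild-type Ci, with all its sites, may collect enough phosphate anyway. A variant missing one cluster could fall below threshold in these clones yet respond well when Cos2 is present. A successful wild-type control would not expose this, and the risk applies to much of your panel.

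Phosphorylation then has to relieve inhibition, largely by Suppressor of Fused. A deletion such as 270–300, near its binding region, might already be substantially released. If the reporter is near its maximum without added Fused, a flat response says nothing about whether the variant can respond.

Finally, fifteen discs and border normalisation should handle ordinary staining variation, but replication cannot remove either ambiguity. A positive clone result stands by itself. A negative needs testing where Cos2 and Hedgehog operate normally, and comparing the variant's own border with and without Fused kinase activity provides that while separating activation from blocked processing.

Enter "cannot be activated by Fused" only when a variant fails in the clones and, with Cos2 present, its border ptc-lacZ is equivalent in normal and kinase-dead fused backgrounds, with the confidence interval excluding a preset margin, say 20% of the wild-type difference. Record inactive or already maximal variants as indeterminate. False negatives without Cos2 are an unproven risk, but plausible enough that I would never assign this label from clones alone.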